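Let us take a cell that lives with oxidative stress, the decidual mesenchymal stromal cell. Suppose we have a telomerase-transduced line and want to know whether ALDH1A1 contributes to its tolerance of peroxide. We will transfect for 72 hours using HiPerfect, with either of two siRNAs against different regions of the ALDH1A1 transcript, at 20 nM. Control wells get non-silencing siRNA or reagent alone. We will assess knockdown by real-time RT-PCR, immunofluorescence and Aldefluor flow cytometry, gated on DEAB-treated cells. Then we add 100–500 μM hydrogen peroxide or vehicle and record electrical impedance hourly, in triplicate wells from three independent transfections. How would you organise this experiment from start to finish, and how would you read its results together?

Peroxide generates toxic lipid aldehydes, which ALDH1A1 helps oxidise, while impedance tracks how many cells remain attached and spread. If the enzyme is protective, its loss should make impedance fall sooner or at lower doses.

We first transfect parallel wells and, at 72 hours, confirm reduced transcript, protein and DEAB-sensitive activity. We seed equal numbers onto the electrodes, let them attach, and add peroxide or vehicle. We normalise each trace to its pretreatment value, compare it with its own vehicle control, and average the triplicates, giving three biological replicates. Non-silencing and reagent-only wells should agree.

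Might we also be silencing a related isozyme? Our siRNAs recognise different sequences, so both would have to hit a protective relative by accident, which is unlikely enough that agreement between them answers the concern.

If both lower ALDH1A1 and deepen the response to peroxide, we conclude that ALDH1A1 contributes to tolerance. If knockdown is good but the curves match the controls, we conclude that normal levels are unnecessary for tolerance across this dose range.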